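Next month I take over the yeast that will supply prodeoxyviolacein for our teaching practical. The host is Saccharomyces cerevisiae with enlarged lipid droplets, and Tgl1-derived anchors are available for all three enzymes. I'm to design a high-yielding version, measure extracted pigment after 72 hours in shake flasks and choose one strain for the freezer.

The obvious move is to anchor everything and compare it with the parent, but that can't tell me whether the extra anchors cost pigment. I could see a handsome improvement and still freeze a strain making under half what one fusion would. Crowding on the droplet surface is the likely cause, though I needn't settle that to choose.

So I'll begin with VioE alone, as the final enzyme is usually the one with the most hydrophobic substrate. I'll use an inward-facing anchor with its hinge preserved, then verify it by imaging and a proteinase K blot. VioA and VioB get separate strains. VioA must face the cytosol because tryptophan is water-soluble.

Not every lab sees a cost from combining anchors, so a combination deserves a fair test. That means three flasks each of parent, top single fusion and combination, with identical promoters and copy numbers. Should the combination trail, I'll blot for VioE in both anchored strains. The top single fusion goes in the freezer unless it is beaten.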